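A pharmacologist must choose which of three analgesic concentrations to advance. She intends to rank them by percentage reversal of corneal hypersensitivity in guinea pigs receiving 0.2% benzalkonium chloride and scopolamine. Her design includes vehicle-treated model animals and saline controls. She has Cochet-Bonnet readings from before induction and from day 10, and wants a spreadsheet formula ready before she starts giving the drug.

Write the threshold length, where longer means more sensitive, as a rough sum:

L(t) = N + S(t) − I(t) − A(t).

Here N is normal sensitivity, S is sensitization, I is sensory loss from injury, and A is analgesia.

Around day 10, I dominates and the cornea is nearly numb. The excess available for reversal, L − N, is negative, so any percentage based on it is meaningless. By about day 21, despite continued dosing, S dominates and the excess is positive.

She should therefore take her baseline then, randomizing once sensitivity exceeds controls, dryness persists, and edema and ulcers have largely cleared under veterinary monitoring. These checks matter because the timing has limited support. Treatment follows on days 22–35, with both inducers maintained so that withdrawal cannot mimic relief.

Since S tends to keep growing, isolating A requires same-day group means:

Reversal (%) = 100 × (vehicle − treated) / (vehicle − saline).

The numerator equals A only if injury is comparable, so a concentration that worsens the cornea earns no credit. Vehicle readings at the 60 mm ceiling make the percentage approximate.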